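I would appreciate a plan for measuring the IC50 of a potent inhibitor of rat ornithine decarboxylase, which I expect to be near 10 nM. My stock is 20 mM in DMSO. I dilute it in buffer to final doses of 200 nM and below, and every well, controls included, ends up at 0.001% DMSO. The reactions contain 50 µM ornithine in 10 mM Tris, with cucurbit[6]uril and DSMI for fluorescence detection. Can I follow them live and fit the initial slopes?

Yes, you can. This reporter runs into trouble when there is enough DMSO to compete with DSMI for cucurbit[6]uril, with about half the signal lost near 0.056%. Losses are negligible up to roughly 0.005%. Those figures are approximate and rest on limited evidence, but your 0.001% is fivefold below the lower one, and ordinary controls will confirm the margin. Go ahead with the reporter in the reaction.

1. Prepare ten twofold dilutions running down from a final 200 nM, keeping the vehicle constant as you planned. Use triplicate wells.

2. Include uninhibited reactions with vehicle, and enzyme-free wells with buffer, vehicle or the highest inhibitor dose. The three enzyme-free sets should be similarly bright and fall similarly when you add putrescine.

3. Run putrescine standards in the complete mixture without enzyme to find the range over which fluorescence falls in proportion to product.

4. Choose an enzyme amount that gives a clear, straight initial decline within that range. Keep the active enzyme concentration well below the expected IC50 if you can. Otherwise, you will need a tight-binding model for the fit.

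5. Preincubate enzyme, inhibitor and reporter for a fixed time at the assay temperature. Add ornithine to start, and read at regular intervals with the gain unchanged.

6. Fit the early linear part of each trace and subtract the drift of the enzyme-free wells. Calculate percentage activity as 100 times the corrected slope with inhibitor divided by the corrected slope with vehicle.

7. Plot activity against the logarithm of concentration and fit a four-parameter logistic curve. Check that the doses cover both sides of the midpoint, then repeat with a fresh dilution series.

With the controls in order, falling fluorescence means activity and a bright, steady trace means inhibition. Report the ornithine concentration and preincubation time alongside the IC50, since both can affect it.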